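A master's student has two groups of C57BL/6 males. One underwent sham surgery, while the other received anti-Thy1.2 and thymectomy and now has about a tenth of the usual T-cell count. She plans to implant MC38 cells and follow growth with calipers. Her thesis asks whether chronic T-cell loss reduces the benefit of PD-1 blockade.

**What would most people try first, and why might it mislead?** They would treat just-palpable tumors, which even a few functional T cells can control, so both hosts may respond.

**What should she check instead?** She should pilot anti-PD-1 versus isotype in both hosts across sizes, including 100–200 mm³, where laboratories report conflicting responses.

**What if large tumors resist even in shams?** She should give all arms 12 Gy locally plus 4 mg/kg cisplatin two days before starting antibody. This can restore benefit in shams only, though the limited evidence warrants another pilot.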